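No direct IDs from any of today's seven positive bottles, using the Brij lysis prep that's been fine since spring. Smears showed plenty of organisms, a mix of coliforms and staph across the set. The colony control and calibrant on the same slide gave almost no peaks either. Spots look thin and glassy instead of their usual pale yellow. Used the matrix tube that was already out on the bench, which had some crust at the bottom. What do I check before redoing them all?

It's almost certainly the matrix. The calibrant and colony control never saw the Brij prep, and the crust and glassy spots suggest that the CHCA has come out of solution, leaving too little to crystallise on the slide.

Before redoing the bottles, work through these in order:

1. Open a fresh, in-date tube at room temperature, vortex it, and check that it is clear. If you make your own, use 10 mg/mL CHCA in 50% acetonitrile with 2.5% trifluoroacetic acid.
2. Spot calibrant and a control colony on a clean slide with fresh matrix, and a second pair with the old tube. Pale yellow crystals and good peaks with only the fresh matrix settle it in about ten minutes.
3. If both still look glassy, suspect the solvent or detergent on the slide or tips. Try another matrix lot, slide and tip box.
4. If the crystals look normal but peaks are missing, try fresh calibrant, check slide seating and vacuum, then call service.

Once the controls pass, respot any retained washed material, or repeat the usual prep from the bottles. If there is a delay, phone the Gram results through and identify from four to six hour subcultures.

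Discard the crusted tube, and use small dated aliquots capped between spots, because the solvent evaporates quickly on the bench.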